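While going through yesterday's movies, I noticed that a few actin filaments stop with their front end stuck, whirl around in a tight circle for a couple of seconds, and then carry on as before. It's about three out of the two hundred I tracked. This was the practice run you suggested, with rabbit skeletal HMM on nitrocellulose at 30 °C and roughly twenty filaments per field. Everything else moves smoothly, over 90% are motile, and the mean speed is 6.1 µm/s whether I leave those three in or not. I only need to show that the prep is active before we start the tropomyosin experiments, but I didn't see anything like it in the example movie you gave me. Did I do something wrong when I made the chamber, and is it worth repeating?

You did nothing wrong, and there's no need to repeat it. Smooth movement at 6.1 µm/s with over 90% of filaments motile is a healthy result for rabbit skeletal HMM at 30 °C.

The whirling happens when a filament's leading end catches on an inactive myosin head or a small defect in the nitrocellulose. The motors behind keep pushing, so it buckles and circles until it comes free. Three in two hundred is ordinary, and rare enough that a short example movie could easily show none. Keep them in, note the brief pinning, and go ahead with the tropomyosin experiments, using the same temperature and a bare actin control each day.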